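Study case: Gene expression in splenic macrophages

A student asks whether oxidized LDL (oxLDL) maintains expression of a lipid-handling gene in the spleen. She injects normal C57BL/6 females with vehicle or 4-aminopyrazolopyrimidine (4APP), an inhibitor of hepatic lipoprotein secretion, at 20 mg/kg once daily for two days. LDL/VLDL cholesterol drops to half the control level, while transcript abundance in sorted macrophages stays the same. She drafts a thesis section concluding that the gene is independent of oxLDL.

The drug restricts the supply of LDL, but nothing in this design restricts its oxidation. Keep that in mind for each question.

**Question 1. How much oxLDL should she expect in the treated mice?**

She should expect about as much as in controls. With all terms normalized to vehicle, total oxLDL ≈ LDL concentration × oxidation per unit of LDL. Under these conditions the residual LDL can carry close to double the oxidation, so the product is roughly 0.5 × 2 = 1. A gene wholly dependent on oxLDL could thus remain unchanged. This estimate comes from a small evidence base, and the reason for the offset is unsettled. It needs direct checking, especially with prolonged treatment, hyperlipidemia or drugs that speed LDL clearance.

**Question 2. How can she establish whether depletion occurred?**

She must measure oxLDL per mL, since cholesterol confirms only that 4APP was active. She should preserve new plasma immediately with EDTA and antioxidants, then spot equal volumes alongside native and oxidized LDL standards. The antibody E06 detects oxidized phospholipids, while an antibody to apolipoprotein B (apoB) tracks particles. Depletion means that the E06 signal per volume falls below a limit chosen from assay precision and vehicle variation. E06/apoB is reported separately because it reflects the state of each particle. For corroboration, she should separate LDL by gel filtration, pooling if required, assay hydroperoxides or 8-isoprostane at equal protein, and calculate the product above.

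**Question 3. If oxLDL is unchanged, what experiment would answer her question?**

She needs to diminish oxidation along with supply. Animals without the oxidase Nox2 have lower but detectable oxLDL, so she can test 4APP against vehicle within each genotype and measure depletion again. Comparing across genotypes would mix in other consequences of losing Nox2. If expression falls, she should add back oxidized or native LDL at equal apoB, after checking each native batch for oxidation. Recovery with oxLDL alone would support a specific role.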